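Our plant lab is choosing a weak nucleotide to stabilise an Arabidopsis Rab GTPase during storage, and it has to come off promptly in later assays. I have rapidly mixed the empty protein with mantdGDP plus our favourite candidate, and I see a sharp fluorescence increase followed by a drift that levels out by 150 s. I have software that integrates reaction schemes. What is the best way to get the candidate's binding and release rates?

Run the protein with mantdGDP and no candidate for the whole 150 s before interpreting that drift. Use 1 µM of each. With KRas, a slow rise can persist without any competitor, as though about one molecule in four had to change state before binding. That explanation comes from modelling and may not apply to your Rab, which is why you need the trace.

Have your software fit it as a single association step. Expect a long hyperbolic tail from the equal concentrations, and do not treat success with two exponentials as evidence. What matters is a late rise that the single step cannot follow. If you ignore one, the candidate gets credit for it, so it should appear to bind too fast. It should also appear to leave too slowly if the protein's conversion is slower than replacement, and you might reject a good stabiliser.

Next, measure 0.5, 1 and 3 µM candidate on that same batch, at one millimolar-range Mg²⁺ concentration throughout.

Enter Rab + probe ⇌ Rab·probe and Rab + candidate ⇌ Rab·candidate. Only if the control demands it, add non-binding Rab ⇌ Rab, with ka forwards and kb backwards, and make the initial competent fraction ka/(ka + kb). Begin that fraction at 0.75 and the on-rates at 5 µM⁻¹ s⁻¹, then let them refine. Lock the probe's off-rate. About 10⁻⁴ s⁻¹ suits Ras, but check yours with an excess-GDP chase.

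Now fit offset + scale × [Rab·probe] to the entire set at once, requiring the same constants to explain the candidate-free curve. Calculate the candidate's Kd as koff/kon.

For a cross-check, compete with GDP. Unlike a weak candidate, it reduces the final signal, and it leaves too slowly for replacement to explain any surviving drift. When conversion and replacement run at comparable speeds, measure release separately by flooding candidate-loaded protein with probe. A candidate that retards binding without creating its own phase probably equilibrates rapidly and yields only Kd.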